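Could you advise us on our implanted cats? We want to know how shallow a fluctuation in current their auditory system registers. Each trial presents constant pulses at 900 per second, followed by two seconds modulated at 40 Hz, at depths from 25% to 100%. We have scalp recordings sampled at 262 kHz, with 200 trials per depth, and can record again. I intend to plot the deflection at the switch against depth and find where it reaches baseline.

Base your estimate on the two seconds after the switch. In human implant users, the deflection you describe is usually missing below full depth despite continued encoding. If cats are similar, your curve will overestimate threshold or fail altogether. The steady-state response tests envelope following directly.

First, choose a channel opposite the implant and bridge each pulse in the unfiltered data with a straight line, from about 100 µs before onset to 900 µs after.

Next, establish that what remains is biological, since leftover artifact can be statistically significant. Record full-depth modulation at 34, 37, 40 and 43 Hz, regress unwrapped phase lag in degrees on frequency, and divide the slope by 360 to get seconds. Set aside animals with delays near zero. Humans give 30–50 ms, but that range may not transfer, so check it against acoustic responses in hearing cats under the same sedation, if any.

Finally, apply Hotelling's T² to the real and imaginary 40-Hz Fourier components across trials. Each cat's encoding threshold lies at or below its shallowest depth with p < 0.05.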